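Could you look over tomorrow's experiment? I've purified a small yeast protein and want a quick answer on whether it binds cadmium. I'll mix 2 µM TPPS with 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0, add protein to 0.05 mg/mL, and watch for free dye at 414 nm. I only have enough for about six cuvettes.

Make one change: add SDS to 0.1% after the 432 nm complex forms and before the protein goes in. Otherwise your protein could remove cadmium yet bind the freed TPPS, dragging its band back toward 432 nm and hiding your positive. SDS suppresses this.

Spend two cuvettes on protein with cadmium-free dye, with and without SDS, to check that detergent keeps the maximum at 414 nm. Use the others for the test, looking for 414 nm rising and 432 nm falling against a blank. SDS might disturb folding, so a negative remains provisional.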